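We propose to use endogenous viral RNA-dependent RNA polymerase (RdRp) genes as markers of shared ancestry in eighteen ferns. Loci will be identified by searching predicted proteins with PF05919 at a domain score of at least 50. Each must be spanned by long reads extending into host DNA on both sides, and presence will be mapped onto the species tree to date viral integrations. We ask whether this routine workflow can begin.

The obvious concern is contamination by a free virus or another organism, but reads joining each locus to fern DNA answer that.

My concern is that the identity of every marker rests on one classifier whose training examples have not been inspected. Where those examples mix related families, the classifier learns to accept both, and reports both under a single title. A high score cannot tell the user which has been found.

The PF05919 alignment has included reverse transcriptase (RT) relatives, among them maturases and group II intron proteins, as has that of PF00680. Such genes also have perfectly good host flanks. An ancient maturase shared by all eighteen ferns could thus be presented as a viral insertion in their common ancestor, exaggerating both the number and the age of integrations. Even a strong match does not demonstrate descent from an RNA virus.

Please add a classification stage before starting. Construct a phylogeny of the source alignment in your release, and assign its groups using proteins of established function. If it holds both RdRps and RTs, build one profile for each and retain only loci with a positive RdRp-minus-RT bit score difference. Define an unresolved zone near zero using known proteins excluded from training.

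Next, remove loci with strong RT BLAST matches or RT-like PalmScan cores, and require two further kinds of RdRp evidence. Include RTs in the candidate tree, state how many loci survive each stage, and date only the final set.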